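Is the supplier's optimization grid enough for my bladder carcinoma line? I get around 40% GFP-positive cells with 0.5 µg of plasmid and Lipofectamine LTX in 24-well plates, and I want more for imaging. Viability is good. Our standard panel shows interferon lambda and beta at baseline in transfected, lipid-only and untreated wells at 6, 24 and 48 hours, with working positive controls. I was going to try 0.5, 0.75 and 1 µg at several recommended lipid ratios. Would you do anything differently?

Your interferon readings stay at baseline after transfection, and that is the detail that makes me comfortable with the ordinary grid.

Some moderately transfectable carcinoma lines, notably PC-3, take in lots of plasmid and mount an innate response that probably holds expression back. For those, it pays to drop the DNA roughly tenfold with the lipid unchanged and no carrier. The sign to look for is cytokine induction after transfection. You have sampled early and late, with controls showing that the assay works, and found none. Nothing here suggests such a response needs relieving.

So carry on as you proposed. Cross your three DNA amounts with the supplier's lipid ratios, letting reagent volume rise with the DNA. Use triplicate wells at a consistent seeding density, and include your present condition and an untransfected well for gating. After one and two days, check the GFP fraction, signal strength and survival. Go with the combination that gives the most healthy cells bright enough to image, backing off if the upper lipid volumes cause rounding or detachment.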